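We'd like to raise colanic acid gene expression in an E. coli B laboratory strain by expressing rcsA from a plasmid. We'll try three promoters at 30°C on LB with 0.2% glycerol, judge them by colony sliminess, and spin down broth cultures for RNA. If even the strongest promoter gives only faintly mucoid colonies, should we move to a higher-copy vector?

Before recloning, consider that your test of success needs something besides success. Whenever a signal has an additional requirement, a working system can look broken. The enzyme AirID tags other proteins with biotin but shows no detectable tag on itself, possibly for lack of accessible attachment sites, so checking it that way condemns an active enzyme.

For you, the additional requirement is probably that polymer leaves the cell surface. You could discard a construct that already works well.

In K-12, sliminess can mainly report shedding, and a faintly mucoid strain may have much higher capsule expression. I only suspect this in B, but plates won't rank your promoters. Measure wza by RT-qPCR, normalised to 16S rRNA and the empty-vector strain, in exponential and stationary phases. Before harvesting, spin 1 ml at 3,300 × g for 10 minutes. Anchored capsule can hold cells in suspension, so don't pour off a cloudy supernatant. Change vectors only if the transcripts are low too.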